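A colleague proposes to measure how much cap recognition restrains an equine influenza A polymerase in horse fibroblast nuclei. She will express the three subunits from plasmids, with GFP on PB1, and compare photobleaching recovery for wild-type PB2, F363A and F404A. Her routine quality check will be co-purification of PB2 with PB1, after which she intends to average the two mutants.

These mutants may not be interchangeable. In human 293T cells, with at least one influenza A polymerase, both assemble, but F363A loses most RNA polymerase II association and diffuses roughly fourfold faster, while F404A behaves like wild type. Horse cells need their own check.

She should also probe her purifications for serine-5-phosphorylated polymerase II, against wild type and mock. Because F404A retains cap-dependent expression in another background, she needs direct cap-binding and minigenome assays too. I recommend analysing the mutants separately, keeping only those with both associations intact and both activities lost.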